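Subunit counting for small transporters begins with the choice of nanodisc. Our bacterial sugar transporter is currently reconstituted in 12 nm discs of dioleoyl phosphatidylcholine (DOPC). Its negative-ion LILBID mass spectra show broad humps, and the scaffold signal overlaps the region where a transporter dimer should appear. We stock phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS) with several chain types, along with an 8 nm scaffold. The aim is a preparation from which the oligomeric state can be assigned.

Lipids that stay on the scaffold broaden its peaks, so the assignment depends on shedding them.

1. Choose by chains first, and try dimyristoyl PG (DMPG). Expect it to leave roughly half as many lipids as dioleoyl PG. Avoiding anionic lipids because salt bridges and hydrogen bonds strengthen without water would exclude your best candidate. Dioleoyl PC, PG and PS are retained about equally, and PC stays high even with short saturated chains.

2. Use the smaller scaffold if the transporter fits. This removes a few more dimyristoyl lipids, although the lipid change matters more.

3. Assemble empty discs of the current and proposed compositions, and check them by size exclusion. Poor assembly can give a low count that looks like weak binding. Scaffold trimers or tetramers in a spectrum are another warning.

4. Measure in negative-ion mode, starting with 50 mM ammonium acetate near pH 7. Increase the laser energy until scaffold monomers show resolved adducts, then keep it constant so that samples are comparable. Record bare scaffold too.

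5. Convert to a mass scale and take full widths at half maximum. Calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. N describes spread. If you need a true mean, divide the centroid shift by the lipid mass and report it separately.

6. Check N against the resolved adducts. Because the estimate is coarse, a gap of one or two lipids is a tie unless replicates separate the samples.

7. Reconstitute the transporter in the best composition and confirm its activity before counting subunits. Headgroups can alter both function and oligomeric state.

These expectations rest on limited evidence from empty discs. Specific sites on the transporter may hold lipids differently, so verify that its own peaks become narrower.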